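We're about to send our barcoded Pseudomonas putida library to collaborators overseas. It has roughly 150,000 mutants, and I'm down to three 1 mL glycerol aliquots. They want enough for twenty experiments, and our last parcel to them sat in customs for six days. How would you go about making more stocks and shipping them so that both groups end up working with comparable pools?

I'd expand one aliquot once, freeze a large single batch, and have both labs work from it. Keep the other two originals in separate freezers.

1. Thaw one aliquot and put all of it into 250 mL of LB with the library's antibiotic, split between baffled flasks. Plate dilutions immediately. You want at least 15 million viable cells, or 100 per mutant, and preferably ten times that.
2. Grow at 30 °C with good shaking to an OD600 of about 1, aiming for no more than five or six doublings. Avoid overnight growth, which costs you slow mutants.
3. Combine the flasks, add glycerol to 15%, and dispense about 100 aliquots of 1 mL, mixing frequently. Freeze at minus 80 °C, and save cell pellets for a reference.
4. Thaw one new vial to check viability and sequence its barcodes. Compare barcode recovery, evenness and gene coverage with your original data before shipping.
5. Send thirty vials in two separate parcels, dispatching the second after the first arrives. That covers twenty experiments plus repeats, and you have enough to replace a lost parcel.
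6. Pack for at least ten days. A charged dry vapour shipper rated for two weeks or more is the safest choice. Dry ice is a good alternative if a specialist courier confirms that it can replenish during customs holds. Include a temperature logger.
7. Have the recipient's broker approve the import and GMO paperwork beforehand, and ship on a Monday. Find out what held up the last parcel, since it may be avoidable.

On arrival, have them check viable counts and barcodes from one vial, and replace the shipment if it thawed. Send the barcode mapping table and agree on one recovery protocol, using a whole vial per experiment without refreezing. Each experiment should have its own time zero sample, which corrects for most small differences between the labs' starting pools.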